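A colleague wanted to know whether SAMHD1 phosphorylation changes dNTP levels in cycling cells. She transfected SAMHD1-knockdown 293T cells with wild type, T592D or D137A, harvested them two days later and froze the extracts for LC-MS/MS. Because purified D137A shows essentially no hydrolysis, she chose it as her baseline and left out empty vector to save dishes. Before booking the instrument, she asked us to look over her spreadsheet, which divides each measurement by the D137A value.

Repeat the transfection with the catalytic mutant D207N as the null control, and restore the empty vector. Confirm by immunoblot that all the proteins are expressed comparably.

Her baseline is unsafe because D137A has a defect in allosteric activation. Such a mutant can appear dead after purification yet consume dNTPs when overexpressed. Its pools are likely to lie below empty vector and above wild type, so dividing by them would understate depletion by the other constructs and conceal its own entirely.

The spreadsheet should instead report retained depletion for each nucleotide, R = (empty vector − mutant) / (empty vector − wild type), with intervals across separate transfections. She should anticipate values near zero for D207N, near one for T592D and in between for D137A. A single-nucleotide incorporation assay can verify the order. If D137A does deplete, reducing expression and moving to knockout cells would test whether abundance or leftover endogenous protein contributes.

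Findings from other laboratories are mixed, and no particular intermediate value can be assumed. A small pilot will show where D137A falls in her hands.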